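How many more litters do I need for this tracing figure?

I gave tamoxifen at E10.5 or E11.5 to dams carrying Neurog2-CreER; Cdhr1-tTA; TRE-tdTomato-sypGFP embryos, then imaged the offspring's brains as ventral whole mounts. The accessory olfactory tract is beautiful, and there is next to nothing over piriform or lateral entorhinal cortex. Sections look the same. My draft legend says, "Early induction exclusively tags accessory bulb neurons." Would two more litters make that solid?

Spend those litters on a different reporter. TRE-tdTomato-sypGFP is bright in accessory neurons and external tufted cells but barely shows main bulb mitral axons. Early induction can therefore capture both pathways and display only one, however many litters you add. Transgene silencing in mitral cells is a possible cause, but it is untested.

Here is what I would do, with steps 2 and 3 mattering most.

1. Find out which cells recombine. Cross the CreER line to a broadly expressed, directly Cre-dependent nuclear reporter, such as Tau-mGFP-nLacZ, and examine both bulbs across induction times.
2. Give your reporter its best chance to show mitral axons. Induce at E12.5, when mitral tagging peaks. If you cannot detect them then, empty cortex after earlier induction tells you nothing about tagging.
3. Repeat your early inductions with a reporter at a different locus, such as ROSA26-TRE-mGFP, which can display both pathways. Keep drivers, dose and timing fixed.
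4. Count subtypes with each reporter. Calculate density as labeled cells divided by layer length, and composition as subtype count divided by all labeled cells. The small accessory bulb can be densely labeled yet supply a modest share. Expect fewer countable accessory and external tufted cells with membrane GFP, probably because bright fibers hide faint cell bodies.
5. Trust the patterns that agree. Where they differ, accept projections traceable to labeled source neurons and regard their absence as a likely detection failure. Inspect the targets for locally labeled neurons, whose processes can resemble incoming axons.

The evidence on the size of these biases is thin, so rely on your own comparison and do not apply a correction factor. Accessory neurons can still be the earliest tagged without being the only ones tagged.

For now, your legend can say, "Axons were detected in accessory pathway targets with TRE-tdTomato-sypGFP. Other populations may also have been tagged."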